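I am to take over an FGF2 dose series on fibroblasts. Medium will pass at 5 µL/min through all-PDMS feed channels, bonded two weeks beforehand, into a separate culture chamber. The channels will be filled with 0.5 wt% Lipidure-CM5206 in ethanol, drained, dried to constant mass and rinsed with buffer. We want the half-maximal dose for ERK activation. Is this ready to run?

Ethanol toxicity is the obvious worry, but drying to constant mass and rinsing deal with that. What bothers me is that the coating has no chemical bond to the wall, and arrives in a liquid that hardly enters it. A film laid on rubber that way probably has little grip, whereas a liquid that swells the rubber may let the chains in and trap them as it shrinks.

Ethanol barely swells PDMS, and walls given Lipidure from it can adsorb albumin much like untreated ones. If FGF2 sticks too, my cells will get less than the stated dose, and I will report it as less potent than it is.

So I'll apply the polymer at 0.5 wt% in 1:9 ethanol/chloroform by volume, which gives blocking that withstands ethanol washes and heat sterilisation. That means 71 mg in 1 mL plus 9 mL, handled in the hood with glass and PTFE. I'll try a brief fill on a spare, then dry until its dimensions recover and its mass is steady. Before adding cells, I'll measure FGF2 recovery at the outlet at my lowest dose.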